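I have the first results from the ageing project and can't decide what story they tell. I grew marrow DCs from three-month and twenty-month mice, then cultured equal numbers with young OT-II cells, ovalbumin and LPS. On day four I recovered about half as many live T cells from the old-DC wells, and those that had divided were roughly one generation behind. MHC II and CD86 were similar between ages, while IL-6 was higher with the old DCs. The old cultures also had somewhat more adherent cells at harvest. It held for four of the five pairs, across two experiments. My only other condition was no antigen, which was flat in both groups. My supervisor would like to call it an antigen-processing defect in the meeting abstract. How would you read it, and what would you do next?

I'd read this as weaker T cell expansion, with no evidence yet that processing is responsible. The extra adherent cells and IL-6 make my best bet that old marrow yields more inflammatory, macrophage-like cells. After LPS, these can limit T cell division and survival through nitric oxide, prostaglandin E2 or both. Reduced antigen uptake or processing comes second.

Next, compare ovalbumin (10 to 300 µg/ml) with OVA 323-339 peptide (0.01 to 1 µg/ml), with and without LPS. A gap with protein that disappears even at limiting peptide doses would support your supervisor, though you'd still need fluorescent ovalbumin and DQ-ovalbumin to separate uptake from degradation. A gap with both points elsewhere.

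On the same plate, add old DCs to young ones, with a matching total of young DCs as the control. If the old cells suppress, try rescuing with 0.5 mM L-NMMA and 10 µM indomethacin, separately and together, since blocking one pathway may do little while the other is active. Treat both ages, as the young baseline can rise too. Stain for CD11c, MHC II, CD11b and CD115, including the adherent cells, and repeat with sorted DCs if the proportions differ. Use counting beads, treat each mouse as one replicate, and keep the discordant pair in.

For the abstract, I'd offer: "In preliminary experiments, marrow-derived DC cultures from aged mice supported less antigen-specific CD4 T cell expansion, despite similar MHC II and CD86 expression."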